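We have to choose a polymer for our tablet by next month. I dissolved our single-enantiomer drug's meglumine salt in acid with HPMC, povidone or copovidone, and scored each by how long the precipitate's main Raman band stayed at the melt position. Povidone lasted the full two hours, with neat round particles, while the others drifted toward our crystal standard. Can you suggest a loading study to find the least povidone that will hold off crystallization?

Recheck the ranking before optimizing the loading. Your score tracks the arrival of one known crystal form. Povidone might prevent crystallization, or it might favor another polymorph whose band overlaps the melt's. Either could leave round particles. There is too little evidence to give odds, so measure it.

Rerun all three polymers and a polymer-free control in replicate. Every ten minutes or so, examine wet material from the dissolving surface, the liquid and the sediment, noting pH. Use second harmonic generation at several polarizations to detect crystals, checking for a sharp line at half the laser wavelength and mapping by Raman to discount remaining salt. Crossed polarizers or wet diffraction are alternatives. Also compare full spectra with the melt, allowing for polymer bands in the C–H region.

Redefine the score as the earliest time that precipitate anywhere shows order or departs from the melt spectrum. Check unfamiliar solids by powder diffraction, though drying may convert them. Then step down the winner's loading, keeping the lowest level that passes for two hours in every replicate.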